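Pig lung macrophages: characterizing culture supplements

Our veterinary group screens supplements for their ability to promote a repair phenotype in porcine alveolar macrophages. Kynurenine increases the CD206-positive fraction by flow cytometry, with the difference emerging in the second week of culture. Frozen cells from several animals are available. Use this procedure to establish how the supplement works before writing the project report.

1. Postpone receptor assignment. Kynurenine activates the aryl hydrocarbon receptor, but macrophages can also process it into quinolinate, and a late stain cannot distinguish those explanations.
2. Follow vehicle, kynurenine and quinolinate cultures over ten days, starting both metabolites at 20 µM. A mediator should act ahead of its precursor. Include NAD+ to check further down the pathway.
3. Measure quinolinate in pellets and supernatants by mass spectrometry. Set endpoints from its appearance, because the evidence comes largely from mice and pig cells may differ.
4. Run the deciding experiment: repeat vehicle, kynurenine and quinolinate with and without the kynurenine 3-monooxygenase inhibitor UPF648. Verify that quinolinate synthesis drops. Conversion is supported when kynurenine loses its effect and quinolinate keeps it. That rescue also shows that inhibited cells can still respond.
5. Confirm with a functional assay, since CD206 alone does not demonstrate repair.
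6. Let the outcome direct the signaling work. After rescue, test the proposed NMDA receptor/Foxo1/PPARγ route with antagonists and knockdown. If no quinolinate forms, or effective inhibition changes nothing, pursue direct signaling or another branch.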